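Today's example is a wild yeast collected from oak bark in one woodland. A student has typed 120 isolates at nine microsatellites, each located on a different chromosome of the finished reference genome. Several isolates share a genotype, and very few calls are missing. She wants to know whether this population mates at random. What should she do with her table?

The usual approach treats each marker as a separate locus and tests the standardized index of association, r̄d, by shuffling the loci independently. Its weakness is that physically linked markers stay together even under random mating, pushing the index upward. This can happen in panels developed without a genome. In *Lecanosticta acicola*, for instance, MD11 is contained in MD1 and MD6 overlaps MD10, so ten markers supply at most eight independent loci. There, you keep one from each pair before clone correction and testing.

But our student's nine markers lie on nine chromosomes. They cannot overlap or be physically linked, and discarding any would only waste information. She should use them all.

She defines her multilocus genotypes, verifies that the accumulation curve levels off, and makes a clone-corrected copy of the data. She runs poppr's `ia` with 999 permutations on both versions, giving priority to the corrected one. A significant result is then evidence against random mating, with the ordinary caution that pooled lineages or recent admixture can also create association.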